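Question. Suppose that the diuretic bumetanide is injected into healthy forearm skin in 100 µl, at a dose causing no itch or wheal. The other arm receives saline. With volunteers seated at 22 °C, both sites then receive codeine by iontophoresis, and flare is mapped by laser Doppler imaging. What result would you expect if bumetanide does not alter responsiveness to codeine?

Model answer. Predicting equal flares assumes that the pretreatment does nothing alone, and the only evidence is two missing signs. Whenever a sign depends on an additional step, real activity can go unreported. In BioID, an enzyme marks neighbouring proteins with biotin, yet some true neighbours stay faint because they take the mark poorly, possibly for lack of accessible attachment sites.

Here the additional steps are conscious sensation for itch and fluid leakage for a wheal. Increased blood flow needs neither. The bumetanide arm might therefore show the larger flare and be wrongly described as sensitised.

An injection can cause flare without itch or wheal. Saline at this volume produces about 3 cm², and 1 mg of the related drug furosemide can roughly double that. Reports on furosemide are mixed, and its figures cannot be carried over, so an excess with bumetanide is a suspicion to test.

Add bumetanide-only and saline-only sites, scanning before injection and each minute for ten minutes. Subtract the drug's excess without codeine from its excess with codeine. If responsiveness is unchanged and the areas add approximately, little should remain.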